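When does an empty pellet mislead? Clusters of the enzyme CaMKII are measured by spinning them out of solution. A moderate spin collects those of its alpha form but leaves most beta clusters suspended, probably because they are smaller or looser. A harder spin reveals them. A test fitted to the easy case has turned "less" into "none".

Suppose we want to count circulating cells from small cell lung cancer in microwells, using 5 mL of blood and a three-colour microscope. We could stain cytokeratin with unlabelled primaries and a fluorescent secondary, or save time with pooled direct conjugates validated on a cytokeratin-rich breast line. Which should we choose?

Again, a method proven on a strong target must judge a possibly weak one, which may never rise above background.

| Enzyme assay | Cell count |
|---|---|
| Alpha clusters | Breast cells |
| Beta clusters | Cytokeratin-poor lung cells |
| Moderate spin | Direct conjugates |
| Harder spin | Indirect staining |

Direct conjugates can miss about nine in ten weak expressers, making their blood sample look nearly clear. Broad isoform coverage does not guarantee enough light.

Choose indirect staining, which puts several fluorescent antibodies on each primary. Apply mouse IgG1 cytokeratin primaries at 5 µg/mL, wash, and add Alexa Fluor 488 anti-IgG1 at 10 µg/mL. Mark leukocytes with an IgG2a CD45 antibody, such as 5B1, which that secondary will ignore.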